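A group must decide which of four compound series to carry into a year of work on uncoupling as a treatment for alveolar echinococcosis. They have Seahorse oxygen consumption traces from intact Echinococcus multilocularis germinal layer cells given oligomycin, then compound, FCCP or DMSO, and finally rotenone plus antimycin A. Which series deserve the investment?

Each reading is M + N, mitochondrial plus other oxygen consumption. Inhibitors blocking a fraction f of M leave (1 − f)M + N, so the customary subtraction yields fM. In these cells f can approach zero although uncouplers still work, making corrected ratios unstable. Only one laboratory reports this, so compare the inhibitors with vehicle.

If nothing falls, M remains unknown. However, a constant N cancels in the difference across the compound injection. Scale that difference by each well's uncorrected rate: **(after − before) / before**. Advance series that exceed DMSO and also lower membrane potential, measured with TMRE.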